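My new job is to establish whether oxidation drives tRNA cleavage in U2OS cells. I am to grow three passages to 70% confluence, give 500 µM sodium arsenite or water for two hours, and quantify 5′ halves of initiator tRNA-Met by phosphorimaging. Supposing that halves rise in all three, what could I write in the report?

I would be inferring a mechanism from a chemical's reputation. Reactive compounds do many things at once, and a solvent control removes them all together. It cannot tell me which one mattered.

Here the reputation is arsenite's, as an oxidant. Yet the antioxidant N-acetylcysteine (NAC) can fail to stop either its cleavage or its freeing of RNases from their inhibitor, RNH1. That doesn't exclude every redox mechanism, but I could easily give oxidation credit it hasn't earned. I could write only that arsenite induces halves.

I would also miss the second influence on yield, oxidative inhibition of RTCB, the ligase that probably mends nicked tRNAs. Arsenite has no detectable effect there. Peroxide inhibits RTCB but leaves the RNases bound.

So I'll use 100 µM menadione for two hours, which triggers both events and gives halves that NAC eliminates. Each passage gets four dishes: vehicle, 5 mM NAC, menadione, and both together. Findings elsewhere are mixed, so I need to see that rescue in our own cells. I'll reprobe for precursor tRNA-Tyr fragments as a sign of stalled RTCB. Because NAC could simply be consuming menadione, I'll repeat the rescue with a non-thiol antioxidant before naming oxidation in the report.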